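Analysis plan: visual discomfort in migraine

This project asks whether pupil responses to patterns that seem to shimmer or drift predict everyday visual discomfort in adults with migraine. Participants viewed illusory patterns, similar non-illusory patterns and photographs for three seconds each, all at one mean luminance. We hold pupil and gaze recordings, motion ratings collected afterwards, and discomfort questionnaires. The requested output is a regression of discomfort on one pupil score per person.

The stimuli include motion illusions, whose distinctive effect may be a constriction that starts within half a second and soon reverses. Discarding the opening second as light reflex would leave mostly recovery, so the regression could miss or misrepresent an association.

The predictor will therefore be mean baseline-corrected diameter over 0-3 seconds for illusions, minus the same quantity for their control patterns. As a secondary predictor, we will fit diameter = a + b × time over 400-650 ms and take each person's illusion-minus-control difference in b. That interval has limited support, so we will check it against pilot traces before examining the questionnaires.

We will also report complete traces, means for 0-2 and 2-3 seconds, and whether removing the first second changes the association.

To assess low-level causes, we will compare the paired patterns' contrast and spatial frequency. For each illusion, we will compare pupil responses and gaze stability between people who did and did not see movement. We will call the predictor perceptual only if these checks support it.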